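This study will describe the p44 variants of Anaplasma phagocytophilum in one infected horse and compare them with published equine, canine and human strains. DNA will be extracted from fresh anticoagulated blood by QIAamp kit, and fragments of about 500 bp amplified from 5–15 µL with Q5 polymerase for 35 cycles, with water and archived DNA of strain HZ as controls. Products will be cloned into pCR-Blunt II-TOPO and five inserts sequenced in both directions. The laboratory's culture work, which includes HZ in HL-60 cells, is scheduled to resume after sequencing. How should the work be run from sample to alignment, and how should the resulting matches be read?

Carryover of HZ matters because it could imitate kinship with a human isolate. However, the horse DNA comes directly from blood, and culture resumes only after sequencing. The archived control is the remaining source, and it would have to rival the abundant template in an acutely infected horse to dominate five clones. With separate handling and clean blanks, that is unlikely.

The anticoagulant also needs a thought, since heparin can survive extraction and inhibit polymerase, especially at 15 µL of input. That would weaken the band rather than create false matches, and EDTA blood avoids it. The trace EDTA in the elution buffer binds little of the magnesium in a 50 µL reaction, and Q5 leaves the blunt ends this vector needs.

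The template itself sets the main limit. Each genome carries roughly a hundred p44 paralogues, so conserved primers amplify a mixture, and five clones will show only a few. Related templates can occasionally form chimeras over 35 cycles, although point errors from Q5 should be rare.

The work can proceed as planned. Extract EDTA blood alongside an extraction blank, set up PCR away from amplified products, and add HZ last. Use unphosphorylated primers, purify the band without ultraviolet exposure, clone, and select on kanamycin. Assemble both reads, trim vector and primers, check reading frames and possible chimeras, and align the translated sequences using the conserved flanks. Matches, including those to HZ, should be read as real p44 variants in the horse's infection that resemble variants in other strains. They do not establish the full repertoire, which variants are expressed, or transmission between hosts. Any claim about strain ancestry would need single-copy loci such as groEL and ankA.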